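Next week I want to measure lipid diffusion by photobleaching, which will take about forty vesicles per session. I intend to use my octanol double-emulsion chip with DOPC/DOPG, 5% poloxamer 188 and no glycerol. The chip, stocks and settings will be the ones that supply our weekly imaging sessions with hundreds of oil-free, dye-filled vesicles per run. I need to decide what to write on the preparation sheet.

The pairing of 5% poloxamer and no glycerol makes me pause, because it can cost nearly a whole batch through rupture during dewetting. Oil comes off regardless, so the loss is easy to overlook. But labs get different outcomes for reasons that aren't understood, and the deciding evidence is a count on one's own setup. With an unfamiliar chip, I would get that from small runs at 5% and 0.1% w/v.

Here I already have the count that matters. This exact preparation gives vesicles that keep their dye and have no caps, and it gives far more than forty. I'm not inferring success from detached oil. Whatever breaks the membranes in other setups, it isn't limiting my supply.

Moving to 0.1% would mean reworking the solutions and flow, and I might end up with oil caps that linger for days. I would gain nothing I need.

I'll write down the usual recipe at 5%, confirm dye and a clean rim as I select each vesicle, and book the confocal.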